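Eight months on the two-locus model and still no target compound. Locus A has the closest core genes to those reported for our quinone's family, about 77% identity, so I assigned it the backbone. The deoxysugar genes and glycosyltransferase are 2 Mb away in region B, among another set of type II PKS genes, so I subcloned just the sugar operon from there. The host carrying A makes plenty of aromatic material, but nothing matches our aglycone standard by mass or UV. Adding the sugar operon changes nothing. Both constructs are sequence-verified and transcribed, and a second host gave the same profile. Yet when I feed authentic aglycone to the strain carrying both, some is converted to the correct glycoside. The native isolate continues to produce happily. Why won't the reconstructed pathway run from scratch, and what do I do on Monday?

Region B probably makes the whole compound, backbone included. Sugar genes usually sit with the PKS they serve, and core identity reflects ancestry more than product, so the real producer can score below A on every core gene. Your feeding result shows that glycosylation works and the aglycone is what's missing.

Sugar genes don't always mark the producer, so test this. On Monday, reannotate B, confirming a complete minimal PKS and checking its cyclases and oxygenases against your quinone, and start separate ketosynthase deletions of A and B in the native isolate. Keep them in frame to spare the sugar genes. I expect only the B deletion to abolish production, and complementation to restore it.

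Meanwhile, capture all of B with generous flanks, by TAR or cosmid cloning, and express it without A. That also tests the idea if the isolate resists genetics. If B stays silent, overexpress its activator. Return to A only if deleting it affects production.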